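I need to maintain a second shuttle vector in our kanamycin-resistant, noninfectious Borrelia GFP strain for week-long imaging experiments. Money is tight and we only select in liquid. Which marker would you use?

I would use gentamicin resistance, as PflgB-aacC1, and select at 80 µg/mL or more alongside kanamycin at 200 µg/mL. The common PflgB-aphI kanamycin cassette can let untransformed cells grow at the usual 40 µg/mL gentamicin, whereas aacC1 protects against far more. The dose may vary by strain, so first test your GFP parent in twofold dilutions for a week and use about twice the lowest dose that stops it, probably 160 µg/mL. Gentamicin is cheap and stable enough for a week in BSK. The same marker selects in E. coli at about 5 to 10 µg/mL.

Check the replicon before cloning. The common vectors pBSV2, pBSV2G and pKFSS1 share a cp9-derived origin, so two of them will compete even with different markers. If GFP is on one of these, use a compatible backbone, such as a cp32-derived vector, bearing in mind that it may displace the matching native plasmid. If GFP is integrated, pBSV2G is the easy choice.

For liquid selection, let the cells recover overnight after electroporation, add both drugs, and distribute into 96-well plates, diluted so that only a minority of wells grow. Include a mock and allow two to three weeks. Confirm positives by PCR and fluorescence, since a colour change alone proves little. Keep both drugs present during imaging.

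Streptomycin resistance, using aadA at 100 µg/mL, is an equally cheap alternative if your strain already carries aacC1 or you have a suitable vector to hand. I would skip erythromycin, because susceptibility varies between strains and selection is fussier.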